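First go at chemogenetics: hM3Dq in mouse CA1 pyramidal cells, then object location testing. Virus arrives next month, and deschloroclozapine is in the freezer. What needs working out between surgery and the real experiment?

The main job is finding a dose that activates CA1 without causing seizures. Pilot two or three virus dilutions, wait three to four weeks, and check spread and cell health.

Start deschloroclozapine at 1 µg/kg intraperitoneally, then try 3 and 10, at least two days apart. Watch for freezing, chewing or clonus, ideally with EEG, since hippocampal seizures can be invisible. Confirm activation with c-Fos at 90 to 120 minutes, treating blanket dentate labelling as a seizure warning.

Meanwhile, show that handled, vehicle-injected mice prefer the moved object at your delay. Dose about 15 minutes before sampling for encoding, or immediately afterwards for consolidation, and check that exploration is unchanged. Order a fluorophore-only virus now, so both groups can get drug and vehicle.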